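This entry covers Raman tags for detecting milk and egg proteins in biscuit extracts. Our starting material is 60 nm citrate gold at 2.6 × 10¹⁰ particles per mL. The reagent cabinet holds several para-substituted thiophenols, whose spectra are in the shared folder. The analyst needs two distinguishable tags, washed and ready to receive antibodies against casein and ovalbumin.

1. Sort the reporters by Hammett σp and shortlist the most positive. Thiols strip stabilizing citrate, and electron-withdrawing groups leave the gold more negatively charged. Set aside methoxy, hydroxy and amino, since these donors cause clumping despite their polarity.
2. Compare spectra within the shortlist only, because band positions say nothing about dispersion. Nitro (1336 cm⁻¹) and cyano (2225 cm⁻¹) are the default pair.
3. Bring 1 mL of gold to 2 mM borate, pH 8.5, and add 2 µL of 2 mM reporter in acetonitrile. Keep these amounts fixed, as dose and pH may alter which reporters fail. Include dithiobis(succinimidyl propionate) if coupling antibody covalently.
4. Vortex and rotate for five minutes at room temperature to coat the particles.
5. Spin for ten minutes at about 5,500 rpm, adjusted for the rotor, to remove free thiol. Resuspend in 1 mL of 2 mM borate.
6. Accept only red batches whose absorbance near 539 nm matches an uncoated sample processed alongside. The ranking has limited evidence behind it, and borderline coatings may fail only when spun.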